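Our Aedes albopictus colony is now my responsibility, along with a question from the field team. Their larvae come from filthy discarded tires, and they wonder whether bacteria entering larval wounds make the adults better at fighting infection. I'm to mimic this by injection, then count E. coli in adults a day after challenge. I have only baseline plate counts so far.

I'll inject live laboratory E. coli. In Anopheles, killing the inoculum can erase an adult benefit that otherwise cuts loads by over half, apparently because the stimulus must persist through metamorphosis. That evidence is limited and Aedes may differ, so I'll check with heat-killed, undegradable bead, sterile broth and untreated groups alongside. Beads working while killed cells fail would favor persistence. Carryover needn't spoil my counts: larvae get a tetracycline-sensitive strain, adults get a resistant one, and homogenates go on tetracycline. Unchallenged adults on plain agar will reveal what survived pupation.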